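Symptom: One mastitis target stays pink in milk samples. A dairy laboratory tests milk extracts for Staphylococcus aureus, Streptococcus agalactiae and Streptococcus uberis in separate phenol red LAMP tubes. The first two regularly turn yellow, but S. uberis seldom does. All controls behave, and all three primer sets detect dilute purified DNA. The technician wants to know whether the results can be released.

Possible cause: Weak amplification can leave too little acid to turn the dye. Milk extracts may affect just one primer set this way, which purified DNA controls cannot exclude.

Action: Retest the pink samples by qPCR or buffered LAMP. For each target, spike target-free milk with replicate tenfold dilutions, extract normally, and compare colour, a gel of those reactions, and qPCR. Open tubes away from the setup bench. A ladder from a pink tube shows that the readout failed. Keep confirming negatives for any target that is unvalidated or less sensitive by colour.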